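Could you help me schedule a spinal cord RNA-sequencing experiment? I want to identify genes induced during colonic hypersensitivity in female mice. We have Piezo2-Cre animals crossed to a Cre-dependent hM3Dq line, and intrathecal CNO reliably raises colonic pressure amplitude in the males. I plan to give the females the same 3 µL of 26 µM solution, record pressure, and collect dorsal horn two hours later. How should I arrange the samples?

Your females carry hM3Dq across the whole Piezo2 lineage, and that intrathecal dose can leave them dyspneic within half an hour. You would risk the animals and sequence respiratory distress. Small systemic doses have provided no usable alternative, while ordinary ones are lethal.

First, rebuild the model in Piezo2-Cre mice with no hM3Dq allele. Deliver retrograde AAV-hSyn-DIO-hM3Dq-mCherry, about 5 µL diluted into 20 µL of saline, to four sites in the colonic muscle. Leave two months for expression, and include males as positive controls.

Second, establish whether there is hypersensitivity to sequence. Measure pressure before and one to two hours after 2 mg/kg intraperitoneal CNO or vehicle, observing breathing throughout. Check that mCherry labels T13–L2 and L6 ganglia and spares L4.

Third, collect the matching spinal segments, balance sex and treatment across library batches, and model their interaction.

Females may not sensitize even when males do. Evidence here is sparse, so let your own recordings decide. Without a pressure effect, describe the transcripts as responses to afferent activation, and don't increase CNO to force a phenotype.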